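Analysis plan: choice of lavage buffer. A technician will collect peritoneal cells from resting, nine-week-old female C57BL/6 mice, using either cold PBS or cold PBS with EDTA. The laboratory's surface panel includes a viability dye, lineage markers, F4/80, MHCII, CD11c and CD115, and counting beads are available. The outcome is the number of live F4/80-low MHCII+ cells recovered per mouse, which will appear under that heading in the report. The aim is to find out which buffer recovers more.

The F4/80-low MHCII+ gate will be analysed whole. Subdivision becomes necessary when its cells are to be counted as macrophages or as dendritic cells, because in the resting cavity the CD115+ CD11c+ portion contains both monocyte-derived macrophages and probable conventional dendritic cells. CD64 does not resolve that portion, and such counts call for intracellular RELMα staining. The present outcome, however, is defined by phenotype and assigns no lineage. Every cell in the gate contributes equally whatever its origin, so a RELMα stain would leave the total unchanged.

The work will proceed as follows.

1. Mice will be allocated to buffers at random, with both buffers represented on each collection day.
2. The technician will keep the injected volume, massage time and temperature constant, and will record the volume recovered from each animal.
3. Cells will be washed into a common staining buffer, and a known fraction of each sample will receive the viability dye and surface panel. No permeabilization is required.
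4. A known number of beads will be added, and all tubes will be acquired with the same settings.
5. With sample identities masked, the analyst will select live single cells, remove T cells, B cells, neutrophils and eosinophils, and draw one F4/80-low MHCII+ gate, regardless of CD11c or CD115 staining.
6. Recovery per mouse will be calculated as gated events divided by bead events, multiplied by the number of beads added, and divided by the fraction of the sample stained.
7. Each mouse will be plotted as one observation, and the difference between buffers will be estimated with a confidence interval.

Tables and figure axes will read "F4/80-low MHCII+ cells" throughout. The laboratory will choose its buffer on the recovery of this undivided population.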